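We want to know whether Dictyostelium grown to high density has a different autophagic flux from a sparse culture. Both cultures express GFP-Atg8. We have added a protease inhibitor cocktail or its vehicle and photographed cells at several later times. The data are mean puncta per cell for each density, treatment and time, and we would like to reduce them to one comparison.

Each count includes autophagic structures and other labeled objects. Subtracting the vehicle mean removes the shared background, leaving, at exposure t,

Δwild(t) = A(t) + N(t),

where A is autophagic accumulation and N is the drug's effect on other puncta. Both can rise linearly in healthy cells, so wild-type data cannot separate them. Maximizing their sum may just enlarge N.

Now run a matched atg1 knockout with the same reporter through the same treatments. It forms no autophagosomes, so

Δnull(t) ≈ N(t).

Its existing aggregates cancel in the subtraction.

We need A above zero and N near zero. The minimum exposure is therefore where Δwild becomes reproducibly positive with lysosomes impaired. The maximum is where Δnull departs from zero, or earlier if counts saturate or cells deteriorate. Neither requirement demands complete inhibition.

Choose one intervening time for both densities, and check there that the confidence interval for Δnull excludes consequential effects. Compare log2(drug mean/vehicle mean), also reporting Δ and both means. The result is relative, and any real autophagy induced by the drug remains hidden within A.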